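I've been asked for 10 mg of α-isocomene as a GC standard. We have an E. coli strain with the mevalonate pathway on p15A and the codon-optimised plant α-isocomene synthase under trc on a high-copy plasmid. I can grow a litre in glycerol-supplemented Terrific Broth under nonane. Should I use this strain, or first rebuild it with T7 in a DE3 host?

Rare codons would be the obvious concern with a plant gene, but this one is optimised.

More relevant is that an amplified pathway ends in a single enzyme, which may be too scarce to keep pace. Output then suffers, probably worsened by the intermediate inhibiting earlier steps. For pentalenene and epi-isozizaene synthases, trc gives only about a third of the T7 titre.

Rebuilding pays only if the enzyme responds that way, and this particular one is known not to. It gains about a fifth, and already gives around 40 mg/L under trc. A litre covers my needs even if I lose half in purification.

I'll use the existing strain, harvest 72 hours after induction at 30°C, evaporate the nonane, clean up on silica with hexanes and then separate α-isocomene from the enzyme's other sesquiterpene products on silver nitrate silica or by preparative GC, checking purity by GC-MS.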